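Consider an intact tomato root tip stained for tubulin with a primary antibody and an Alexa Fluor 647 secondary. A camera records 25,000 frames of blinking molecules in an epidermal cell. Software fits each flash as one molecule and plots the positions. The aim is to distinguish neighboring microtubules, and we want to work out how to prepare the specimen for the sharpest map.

Titrate the secondary down toward 0.04-0.1 µg/mL, holding the primary around 1 µg/mL. If a diffraction-limited spot contains M dyes, each on for a fraction f of the time, Mf emit together on average. Single-emitter fitting requires Mf well below one. Walls also force deeper illumination, so defocused dye adds background noise b, contributing localization variance proportional to b². The customary 1-10 µg/mL raises both M and b and can erase filaments. Dilution lowers both, but must stop before gaps appear. Results vary between laboratories, so verify the range with a tomato dilution series.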